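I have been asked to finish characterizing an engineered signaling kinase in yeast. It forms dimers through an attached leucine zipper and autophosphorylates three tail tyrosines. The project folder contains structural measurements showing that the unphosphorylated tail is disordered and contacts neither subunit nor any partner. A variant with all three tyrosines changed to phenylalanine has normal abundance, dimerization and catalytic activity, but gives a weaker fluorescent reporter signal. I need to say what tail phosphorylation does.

A phenylalanine substitution removes both a phosphorylation site and a hydroxyl. If that hydroxyl helped join subunits, losing it could imitate phosphorylation, and I would need a dead kinase, a phosphatase mutant and the double, with tails intact, to establish direction. But the zipper holds this dimer together, and the unmodified tail binds nothing. I can therefore treat my variant as unphosphorylated. I will compare background-corrected fluorescence per cell across independent cultures and, if the decrease holds, report that tail phosphorylation stimulates signaling.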